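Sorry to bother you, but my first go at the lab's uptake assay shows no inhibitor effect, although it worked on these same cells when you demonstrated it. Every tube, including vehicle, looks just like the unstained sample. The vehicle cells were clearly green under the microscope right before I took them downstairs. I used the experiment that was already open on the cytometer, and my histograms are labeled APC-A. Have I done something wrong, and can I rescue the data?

It's no bother, and your assay may well have worked. You're almost certainly looking at the wrong channel: APC detects far-red light, while your green probe needs the 488 nm laser and FITC detector, usually a 530/30 filter. That's easy to miss in someone else's experiment, and rescue depends on whether FITC was also saved.

1. Open your files and look in the axis menu for FITC-A, GFP-A, B530-A or similar. If it's there, gate live single cells and compare medians. Vehicle should be well above unstained and on scale.

2. If it's missing or off scale, the files can't be fixed, but the tubes can be rerun. Cells kept cold and dark are usually usable for a few hours, though I'd treat the result as provisional because probe can leak out.

3. If the samples are old or gone, repeat the assay. Create a new experiment with FITC enabled, and set its voltage using unstained and vehicle cells before recording everything at the same settings.

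If visibly green cells still look unstained in FITC, ask the facility staff to check the blue laser and filter with beads. Once it works, save your own template so the right settings are waiting next time.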